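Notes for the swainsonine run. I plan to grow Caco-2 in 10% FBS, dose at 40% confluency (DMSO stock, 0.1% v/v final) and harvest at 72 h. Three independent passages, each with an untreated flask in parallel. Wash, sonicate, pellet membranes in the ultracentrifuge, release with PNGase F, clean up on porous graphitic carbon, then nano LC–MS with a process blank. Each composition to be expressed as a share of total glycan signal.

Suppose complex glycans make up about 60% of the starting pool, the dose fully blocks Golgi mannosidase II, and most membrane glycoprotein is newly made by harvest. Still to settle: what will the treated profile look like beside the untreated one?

I'll place the block in the pathway first. Mannosidase II acts after GlcNAc transferase I, removing two mannoses from GlcNAcMan5GlcNAc2. Without it, that arm keeps its mannoses, while the other can still gain galactose and sialic acid and the core can be fucosylated. Glycans destined to be complex therefore become hybrid.

Could DMSO contribute, given that the comparison flasks are untreated? It can affect differentiation, but generally at around ten times this concentration or more. At 0.1% I'd expect minor shifts at most, nothing like moving half the pool into the class this block predicts. Adding vehicle to the controls is tidy, but wouldn't change my reading.

Swainsonine also inhibits lysosomal mannosidase, so stored mannose-rich oligosaccharides might inflate the high-mannose signal. These are soluble, however, so most should remain in the supernatant after sonication, and many have only one core GlcNAc, which distinguishes them by mass.

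I expect complex glycans to fall from about 60% to a small remainder, roughly 5 to 20% depending on how much older protein and adsorbed serum glycoprotein persists. Hybrids should gain correspondingly, reaching roughly half the pool, with compositions such as Hex6HexNAc3 with or without fucose and sialic acid. High-mannose glycans should stay broadly similar or rise modestly. Ionisation differences will affect the exact signal shares, but the treated profile should show a clear complex-to-hybrid switch beside a control that remains rich in complex glycans.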